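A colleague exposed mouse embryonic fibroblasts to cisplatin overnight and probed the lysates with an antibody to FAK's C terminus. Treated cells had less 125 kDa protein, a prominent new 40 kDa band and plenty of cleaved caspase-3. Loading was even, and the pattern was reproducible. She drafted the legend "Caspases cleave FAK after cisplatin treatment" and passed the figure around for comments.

The legend claims more than the figure shows. DNA damage can induce FRNK, a separately transcribed protein that shares FAK's C terminus and runs at this size. If FAK is degraded independently, the result imitates cleavage, and active caspase-3 does not separate the explanations.

The most useful addition is cisplatin treatment of cells lacking full-length FAK. Check that their allele disrupts an upstream exon and leaves FRNK's promoter and exons intact. If the band appears there, it is being made without FAK. Do this before any site mapping.

In the original cells, also add QVD-OPh, confirm caspase inhibition, and see whether the band survives. Run RT-PCR for FRNK's unique first exon, a FAK-only region and a shared region. Induction predicts increases in the first and last only. FRNK induction varies among lines, so cleavage remains possible until tested.

For now, write "a 40 kDa C-terminal immunoreactive band, consistent with induced FRNK," and report FAK loss and caspase activation as concurrent observations.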